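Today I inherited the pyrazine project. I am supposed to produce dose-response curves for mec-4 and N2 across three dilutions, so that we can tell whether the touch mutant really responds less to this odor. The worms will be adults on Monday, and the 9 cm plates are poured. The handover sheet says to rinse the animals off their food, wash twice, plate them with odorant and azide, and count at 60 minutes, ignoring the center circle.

The washing worries me, because it leaves mec-4 clumped for around 15 minutes. A late start on an aging gradient could look like poor smelling, and ignoring the center won't restore that lost exposure. I'll plate both strains on plain agar, wait 15 minutes, and check that they have separated, since my allele may differ. Then I'll spot pyrazine and solvent, adding azide 5 minutes afterward so that nothing is trapped before the odor arrives. Every plate gets 2.5 hours. Only worms paralyzed at the two spots will enter my index, (odor − control) / (odor + control).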